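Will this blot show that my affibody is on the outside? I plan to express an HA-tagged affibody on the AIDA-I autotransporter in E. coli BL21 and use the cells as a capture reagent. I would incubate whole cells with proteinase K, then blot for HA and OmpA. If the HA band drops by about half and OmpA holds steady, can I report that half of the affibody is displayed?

Probe the same samples for a soluble periplasmic protein such as SurA, and compare its loss with that of your affibody. OmpA can survive while periplasmic protein is digested. In E. coli MC1061 expressing nanobody-autotransporter fusions, proteinase K barely touches OmpA yet removes nearly half of SurA, and a fusion can fall just as far without staining on the surface. The size of that gap is unsettled for BL21 and affibodies, so start by measuring your own background.

Divide one induced culture into mock-treated and digested portions, stop both with PMSF, and blot equal cell amounts for HA, OmpA and SurA. For each protein, calculate loss as 1 − (digested signal ÷ mock signal). Then stain unpermeabilized cells with anti-HA.

If SurA is fully retained, and protease digests it in lysed cells, your halved band does indicate exposure. If SurA also halves, display is unproven, though still possible. Report display only when affibody loss clearly exceeds SurA loss and the cells stain.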